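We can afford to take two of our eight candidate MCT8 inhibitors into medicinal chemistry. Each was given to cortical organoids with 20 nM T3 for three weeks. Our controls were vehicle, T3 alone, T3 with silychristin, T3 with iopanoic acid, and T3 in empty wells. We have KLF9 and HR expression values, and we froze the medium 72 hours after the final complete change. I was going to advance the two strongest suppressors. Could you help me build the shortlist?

Ranking by suppression could eliminate your best compounds. During prolonged T3 exposure, silychristin can push KLF9 and HR above the T3-only level. Iopanoic acid does so too, so reversing the ranking would not select for transport inhibition either.

Thaw the medium and quantify T3, 3,3′-T2 and 3′-T1 by LC-MS/MS. For every well, divide the remaining T3 by that in the empty wells and subtract the result from one. This is the fraction depleted. Provided silychristin clearly lowers it, rank candidates by how far they lower it relative to T3 alone.

Next, remove compounds that shrink the organoids or increase apoptosis, since less tissue consumes less hormone. For the rest, compute T2 / (T2 + T1). Favour those that stay near the T3-only value. Those approaching the high value expected with iopanoic acid are more likely to inhibit deiodination.

Advance the two best remaining candidates after confirming them in an MCT8-specific uptake assay. These signatures rest on one reference compound per mechanism, and they do not exclude off-target effects.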